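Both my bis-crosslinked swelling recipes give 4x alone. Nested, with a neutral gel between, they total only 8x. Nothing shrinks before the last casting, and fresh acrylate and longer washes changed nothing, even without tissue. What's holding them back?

Most likely the earlier networks are holding back the last one. Some bis reacts at only one end, leaving attached vinyl groups that can bond each gel to the next. Intact crosslinks also resist further swelling. Your controls argue against tissue, acrylate and washing.

First, consume those groups. Agitate the expanded first gel in 0.2% APS and 0.2% TEMED in monomer-free water for 2.5 hours at 37 °C. Wash in water for 30 minutes at 37 °C and 30 at room temperature, so leftover initiator won't set the next solution early. Repeat after the neutral gel. The gain is uncertain, so compare with unquenched blanks, and later check that any labels survive.

If that falls short, lower bis to around 0.04% in the neutral and final gels. Loose networks can reach about 15x uncleaved, though the gels are softer.

Alternatively, replace bis in the first and neutral gels with DHEBA, starting at 0.1% and 0.05% respectively, and keep bis in the last. Once that has set, cleave in 0.2 M NaOH for an hour, wash in PBS until neutral, and expand in water. Something near 16x is realistic. DHEBA dislikes hot alkaline denaturation, and with tissue you'll need to re-anchor before the last casting so the sample transfers.

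The other candidate is a poorly infiltrated or poorly polymerized final gel. To tell them apart, make DHEBA blanks and cleave only half. A jump in size confirms restraint. If the cleaved ones stay small or turn to mush, use pieces about 1 mm thick, soak them longer in several cold monomer changes, and exclude air while casting.

If 10x would do, single-round TREx is simpler.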